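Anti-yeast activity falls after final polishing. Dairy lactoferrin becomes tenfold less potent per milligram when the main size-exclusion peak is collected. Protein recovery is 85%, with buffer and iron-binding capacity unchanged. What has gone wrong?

Most likely the column has worked, and has separated lactoferrin from something more potent. With 85% recovery and iron binding intact, loss or denaturation is unlikely to explain a tenfold drop. Intact lactoferrin can bind iron normally and still be weak against yeast. I'd suspect cationic lactoferrin fragments first, then co-purifying basic proteins such as angiogenin, and lastly active aggregates in the leading shoulder.

Compare the load and main peak by SDS-PAGE at 2 and 100 µg per lane, since overloading reveals minor fragments. Then repeat the run, collecting everything from the void to beyond one column volume, because large fragments can trail just behind the peak and cationic peptides can stick and elute late. Assay the load, the main peak, each side pool, the main peak plus each pool, and everything recombined. Compare equivalent shares of the load, and include fractions with negligible absorbance. Avoid ordinary dialysis or 10 kDa concentrators, which can lose the smaller peptides.

If a side pool works alone, identify its contents by reducing Tricine gel and mass spectrometry. If it works only with the main peak, the two act together. If even the full mixture is weak, the active material is probably still on the column, so rerun in 0.5 to 1 M NaCl. Remove that salt with a peptide-retaining method before testing, since it suppresses activity. Also test the filtrate from any concentration step.

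If you want an anti-yeast product, omit polishing or add the active pool back. Pepsin digestion of the purified protein is a good fallback. If you want intact lactoferrin's own potency, the weaker figure is probably the more accurate one.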